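When an incidental trait contributes to a score, groups that differ in that trait can stand out for the wrong reason.

Proteasomes cut peptides and sometimes join the pieces. Short peptides give a larger share of joined products, probably because end pieces are readily released and feed the joining. They exaggerate how much joining occurs in whole proteins, probably by being rich in ends.

In antibody-based mapping of proteins on DNA, certain sites look heavily occupied because they shed more DNA into the starting sample, probably through easier breakage. In both cases, the material's makeup passes for the activity under study.

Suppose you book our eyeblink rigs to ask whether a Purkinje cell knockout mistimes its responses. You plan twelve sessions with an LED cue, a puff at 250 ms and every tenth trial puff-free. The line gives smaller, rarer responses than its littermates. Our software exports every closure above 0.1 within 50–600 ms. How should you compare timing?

Your two sets of detections will also differ in makeup, since fewer true responses leave a greater share to chance events. As short peptides are rich in ends, the knockout's record is rich in small random lid movements, which, like the extra DNA, are there regardless of the process of interest. An evenly spread 20% share delays a 150 ms onset by 35 ms and a 280 ms peak by 9 ms. Poor learning then reads as poor timing.

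Dividing by a background sample won't correct a latency. We recommend entering each trial's amplitude in your main model, with genotype, session and random effects for mouse and session within mouse. Fit onset and peak separately. Inspect amplitude against latency for a low, scattered band and for overlap between genotypes, without which adjustment is unreliable. Because adjustment can hide a real change affecting both size and timing, report the unadjusted result beside it.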